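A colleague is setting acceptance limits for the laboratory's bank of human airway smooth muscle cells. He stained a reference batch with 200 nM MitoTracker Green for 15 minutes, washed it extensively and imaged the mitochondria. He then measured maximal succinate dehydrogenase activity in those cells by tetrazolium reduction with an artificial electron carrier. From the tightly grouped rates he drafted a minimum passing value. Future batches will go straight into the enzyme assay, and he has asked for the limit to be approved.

Approving this limit would probably set the bar too low and let weak batches pass. The reference cells carried MitoTracker Green, which can diminish succinate dehydrogenase activity in spite of extensive washing and an artificial carrier. Future batches will be tested without that handicap. Tight grouping shows only that the measurement is repeatable.

He should thaw another reference vial and assay it unlabelled, exactly as future batches will be tested, subtracting the succinate-free slope from the linear rise in optical density. The limit should come from those rates. There is no accepted multiplier for repairing the old values. Evidence for the dye effect is limited, and staining a sister dish would show its size in his cells.

If he also wants a limit on activity per mitochondrial volume in individual cells, he should use matrix-targeted GFP, which is not known to alter activity. He can verify that by comparing 20–30 labelled, imaged cells with an equal number left unlabelled. Reference and test batches must then share that label, because GFP returns larger volume densities than MitoTracker Red.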